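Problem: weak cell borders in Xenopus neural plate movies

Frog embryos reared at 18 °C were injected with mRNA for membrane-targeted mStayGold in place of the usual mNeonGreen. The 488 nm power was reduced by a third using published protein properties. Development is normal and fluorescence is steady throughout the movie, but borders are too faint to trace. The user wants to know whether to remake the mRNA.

Restore the former power before remaking anything. Brightness in a cuvette does not account for folding, maturation or persistence in an embryo, and settings derived from it can be twofold too low despite a safety margin. In day-old zebrafish given codon-optimised membrane constructs, mStayGold is only as bright as mNeonGreen, StayGold-E138D is roughly half as bright, and mBaoJin also trails. Their reliable selling point there is photostability.

Cool-reared frogs may rank the proteins differently, so obtain your own value. Prepare both green mRNAs with the same tag and codon optimisation. Mix each with equally tagged mScarlet3 mRNA to control for delivery, using a constant dose suited to Xenopus. At your working stage and temperature, record three fields from about 20 embryos per construct without altering settings.

Subtract each channel's laser-off background, divide green by red and average per embryo. Relative brightness B is the mStayGold mean divided by the mNeonGreen mean. Below saturation, set power to the original value divided by B, keeping it unchanged if the constructs are indistinguishable. Verify that borders are traceable again.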